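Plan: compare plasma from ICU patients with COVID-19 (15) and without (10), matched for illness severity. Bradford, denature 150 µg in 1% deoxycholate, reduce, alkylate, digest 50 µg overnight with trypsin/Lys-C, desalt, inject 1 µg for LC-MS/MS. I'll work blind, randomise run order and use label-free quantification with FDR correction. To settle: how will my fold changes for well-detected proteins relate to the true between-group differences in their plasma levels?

I first wonder whether severe illness could make peptide sampling uneven. Abundant acute-phase proteins can suppress co-eluting peptides and crowd out weak precursors. But both groups are similarly ill, and well-detected proteins are quantified from several peptides eluting at different times. A false twofold change would require most of those peptides to be distorted together in one group, which seems unlikely.

Next I consider what the reagents do besides their intended jobs. Deoxycholate interferes with Bradford, but it is added afterwards. It precipitates on acidification before desalting and can carry down hydrophobic peptides, while the desalting resin loses some very hydrophilic ones. Plasma also contains trypsin inhibitors, although denaturation, reduction and alkylation largely disable them. These effects alter each peptide's yield similarly across patients, so they should mostly cancel in ratios.

Then there is the denominator. Loading equal protein measures composition rather than concentration per millilitre, and Bradford responds especially well to albumin, which falls in critical illness. With severity matched, I would expect a group offset of roughly 10% or less. That matters for a 1.1-fold change, but hardly for a twofold one, and the clinical albumin and total protein values would reveal a larger imbalance.

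I therefore expect the fold changes for well-detected proteins to track the true differences in direction and approximate size, with some scatter and perhaps mild compression. I would run the plan as written, removing the precipitated deoxycholate before desalting and reporting the results as normalised relative abundances.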